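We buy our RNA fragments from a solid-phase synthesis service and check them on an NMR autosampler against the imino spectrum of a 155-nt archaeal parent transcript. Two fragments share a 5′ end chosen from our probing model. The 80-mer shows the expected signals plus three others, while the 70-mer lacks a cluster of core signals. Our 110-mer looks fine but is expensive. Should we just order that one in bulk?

Settling now could leave you paying for 30 or more unnecessary nucleotides. Two bad lengths can enclose a good one: the 80-mer may carry a mispairing tail, while the 70-mer may lack a stabilizing residue that probing cannot identify. Order small amounts of 71 through 79 with that same 5′ end. Skip none, since the window could be one nucleotide wide. In the parent's buffer, look for full core signals without extras, and verify by NOESY. Rescue isn't guaranteed, so also shift the 5′ end in tens, continuing through failures.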